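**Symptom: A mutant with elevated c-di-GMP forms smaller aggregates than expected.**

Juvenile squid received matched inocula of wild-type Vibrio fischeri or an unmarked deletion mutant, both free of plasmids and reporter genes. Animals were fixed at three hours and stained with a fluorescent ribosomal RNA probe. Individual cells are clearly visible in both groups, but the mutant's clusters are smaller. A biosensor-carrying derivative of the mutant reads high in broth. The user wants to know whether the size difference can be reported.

**Explanation and action:** These images arise when a probe binds bacteria after fixation, revealing clusters that have already formed. A c-di-GMP sensor can distort aggregation when living cells express it strongly in the host, and then separate, plainly labeled reference groups are needed. Here the sensor was confined to broth, so it cannot explain the small clusters.

Proceed normally. Outline the probe signal consistently, record area and count per animal including zeros, and compare strains using animals as replicates. Report the difference with its uncertainty, identifying the c-di-GMP reading as a culture measurement.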